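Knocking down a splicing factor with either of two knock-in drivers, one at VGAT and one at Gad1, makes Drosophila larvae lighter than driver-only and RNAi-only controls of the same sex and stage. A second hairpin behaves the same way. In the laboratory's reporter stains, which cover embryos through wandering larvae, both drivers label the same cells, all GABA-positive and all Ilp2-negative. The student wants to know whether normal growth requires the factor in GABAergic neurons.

A driver's effect on mass comes from all the cells it labels, so it combines contributions from GABA-positive and GABA-negative cells. The second contribution matters with common VGAT-Gal4 and Gad1-Gal4 lines, which label different, only partly GABAergic populations. That VGAT-Gal4 also includes the growth-regulating insulin-producing cells, which then need testing and subtracting even if insulin signalling looks normal.

Here, every labelled cell contains GABA and none contains Ilp2, so there is nothing to subtract. The ordinary comparison with controls stands, and the student can report a requirement in GABAergic neurons.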